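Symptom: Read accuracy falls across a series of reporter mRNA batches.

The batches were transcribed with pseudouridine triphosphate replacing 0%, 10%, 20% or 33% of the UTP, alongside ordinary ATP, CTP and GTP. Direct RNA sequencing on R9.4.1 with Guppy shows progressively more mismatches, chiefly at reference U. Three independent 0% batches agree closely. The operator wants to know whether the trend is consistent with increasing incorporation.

Plot the pooled mismatch rate against the pseudouridine input fraction. For each batch, sum mismatches over reference U positions and divide by the summed matches and mismatches at those positions. Subtract the mean of the 0% batches, and use their spread to judge whether the increase exceeds preparation noise. Keep base-calling settings, alignment settings and read filters identical throughout.

Pooled errors at U can mislead on this platform when they are used to identify an unknown modified base, because a modification on cytidine can also drive them up. That question requires ranking individual sites against their unmodified rates. In these batches, pseudouridine was the only analog supplied. There is no other modified base to mistake for it, and the pooled curve is sufficient.

Read a steady rise beyond the control spread as consistent with increasing incorporation. The accompanying loss of accuracy is expected and needs no repair. Report the curve as a dose response, without equating the mismatch percentage with the percentage of uridines replaced, since modified residues are not always miscalled.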